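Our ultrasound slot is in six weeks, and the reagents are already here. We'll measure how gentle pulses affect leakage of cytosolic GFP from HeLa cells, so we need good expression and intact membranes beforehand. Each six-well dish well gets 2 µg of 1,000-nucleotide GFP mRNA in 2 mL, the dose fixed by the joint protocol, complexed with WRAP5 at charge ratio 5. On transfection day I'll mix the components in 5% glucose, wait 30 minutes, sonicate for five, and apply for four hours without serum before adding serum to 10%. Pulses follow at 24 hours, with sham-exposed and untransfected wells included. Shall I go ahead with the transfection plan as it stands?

Fixing both the RNA dose and the charge ratio also fixes the peptide exposure. At about 330 g/mol per nucleotide, 2 µg of mRNA contains 6 nmol of phosphate, so charge ratio 5 requires 30 nmol of positive charge. Taking WRAP5 from memory as carrying four or five charges gives 6 to 7.5 nmol of peptide, or roughly 3 to 4 µM in 2 mL. Four fifths of that charge exceeds what is needed to neutralise the RNA, so much of the peptide may be free or loosely bound.

Several steps raise little concern. Glucose is a normal low-salt medium for complex formation and is diluted on application. Brief sonication should be tolerable for condensed RNA, assuming a bath is used. HeLa cells readily withstand four hours without serum, and 24 hours suits GFP expression from mRNA.

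The peptide concentration is harder to dismiss. WRAP5 is an amphipathic, membrane-active peptide, and its usual siRNA doses are, as recalled, several times lower. Peptides of this kind can begin to permeabilise cells in the low micromolar range, particularly without serum to bind them. The exact threshold here is unknown. Small lesions should reseal long before the pulses, but adding serum leaves the peptide in the well, and injured cells could remain fragile or detach.

The controls would not rescue that outcome. Sham wells reveal baseline leakage but cannot show whether the peptide sensitises cells to ultrasound, while untransfected wells lack both the peptide and the GFP being measured. Damage discovered on the day would also cost the slot, whereas the reagents and six weeks are available now.

There is a real enough risk of compromised membranes that the plan should not be adopted untested. One pilot should compare charge ratios 2, 3 and 5 at the fixed RNA dose, scoring GFP and dye exclusion at 24 hours against untransfected cells. The experiment should then use the lowest ratio that gives adequate expression with intact membranes.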